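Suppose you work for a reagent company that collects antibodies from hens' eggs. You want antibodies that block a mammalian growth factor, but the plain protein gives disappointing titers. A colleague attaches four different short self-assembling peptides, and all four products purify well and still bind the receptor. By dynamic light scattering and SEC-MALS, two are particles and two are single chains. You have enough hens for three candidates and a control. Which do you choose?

Give at least one place to a fusion that looks like single chains. I know that feels wrong, but your instruments describe protein in clean buffer, and a fusion with no detectable assembly can still raise a much stronger response than the plain antigen. Perhaps it associates in crowded tissue, or perhaps the peptide engages antigen-presenting cells. Neither explanation is proven.

To help choose, flow equal molar concentrations of each fusion and the plain protein over immobilized receptor, about six times each. Plot the logarithm of the fraction still bound against time, and look for a shallower decline than scatter explains. Count that in a candidate's favor without making it a requirement. Then spread your choices across peptide types known to assemble, preferring small or shielded scaffolds in a tie.

The evidence is limited and comes from mice, so check it in your hens. Match dose and adjuvant, give the controls the identical unfused domain, and measure blocking activity along with antibodies to both growth factor and scaffold.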